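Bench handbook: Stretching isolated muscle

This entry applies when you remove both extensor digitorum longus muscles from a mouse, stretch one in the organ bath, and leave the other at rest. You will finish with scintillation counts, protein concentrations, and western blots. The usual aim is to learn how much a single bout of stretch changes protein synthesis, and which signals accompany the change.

1. **Fill the baths with high-glucose DMEM (25 mM glucose).** This choice matters most. Krebs-Henseleit buffer can hide the whole synthesis response, even with glucose and 1× MEM amino acids, while mTOR signaling still rises. Good blots therefore cannot vouch for a bath. The ingredient responsible is unknown, so do not rely on a single supplement.

2. **Pilot the incorporation assay.** The evidence on media comes from one laboratory, and a small response in buffer remains possible. Confirm that stretch increases labeling on your rig, then set animal numbers from that effect and its variance.

3. **Mount at optimal length, about 13.5 mN passive tension.** This standardizes the starting point. Equilibrate for 30 minutes at 37 °C under 95% O₂/5% CO₂, and renew the medium every 30 minutes to replenish nutrients.

4. **Stretch intermittently by 15% for 90 minutes.** Hold the partner at optimal length to provide the baseline.

5. **Label during the last 30 minutes.** Use DMEM with 10 µCi/mL ³H-phenylalanine and 2.7 mM phenylalanine, counting the 0.4 mM already present. Keep an aliquot to determine specific activity.

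6. **Remove free label, which would inflate the counts.** Rinse three times in ice-cold PBS, homogenize in 10% trichloroacetic acid, and wash the pellet at least five times. Dissolve it in 0.15 M NaOH for one hour at 55 °C.

7. **Calculate A/(B × t).** A is cpm/mg protein, B is medium cpm/nmol phenylalanine, and t is 0.5 hours.

8. **Blot muscles incubated in the same medium.** Probe p70S6K Thr389 and 4E-BP1 Ser64, confirming that 150 nM rapamycin abolishes their responses. S6 sites and p70S6K Thr421/Ser424 respond despite rapamycin, and 4E-BP1 Thr36/45 may not respond at all. Report total 4E-BP1 separately, because its decline inflates ratios.

9. **Give every inhibitor its own resting control**, since drugs can shift the baseline.

If phosphorylation rises without incorporation, check the medium before using more mice.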